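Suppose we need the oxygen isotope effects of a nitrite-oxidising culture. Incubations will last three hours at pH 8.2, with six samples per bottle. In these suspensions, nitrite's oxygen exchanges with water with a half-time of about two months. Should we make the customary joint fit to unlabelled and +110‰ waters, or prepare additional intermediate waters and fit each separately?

The joint fit imposes one description of exchange on very different waters. Wherever an imposed description is wrong, the estimated quantities can take up its error. In anammox cultures that exchange nitrite oxygen within hours, fitted isotope effects can move with the label, probably for this reason, and pooling hides the movement.

That problem needs appreciable exchange during the experiment. Here the half-time, which already includes the cells' contribution, is nearly five hundred times the incubation. Only about 0.15% of the gap between nitrite and its equilibrium value will close, amounting to less than 0.2‰ even in the heavy water.

Use the joint fit. Run replicate bottles in both waters, measure nitrite and nitrate through time, and estimate one set of isotope effects. With exchange negligible, intermediate waters are unnecessary.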